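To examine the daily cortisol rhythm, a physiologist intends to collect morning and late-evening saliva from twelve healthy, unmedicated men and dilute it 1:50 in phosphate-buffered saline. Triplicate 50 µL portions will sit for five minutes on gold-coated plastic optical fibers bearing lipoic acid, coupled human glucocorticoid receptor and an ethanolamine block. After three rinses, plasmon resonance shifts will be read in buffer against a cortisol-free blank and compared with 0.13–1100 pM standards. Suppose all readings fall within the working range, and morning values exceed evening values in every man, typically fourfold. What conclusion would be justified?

A cortisol molecule in saliva is mostly free and remains stable through ordinary handling. After dilution, it is present at roughly 100–400 pM in the morning or 20–80 pM in the evening, both within the standards. At the fiber, it meets the receptor alongside cortisone, which is more abundant but binds very poorly. Other steroids are too scarce in unmedicated men to contribute much.

Binding may not reach equilibrium in five minutes, and some cortisol may leave during rinsing. However, receptor-bound steroid generally dissociates slowly relative to brief rinses, and the standards undergo the same sequence, so these losses largely calibrate out.

Salivary proteins could also settle beside it and shift the resonance. Fiftyfold dilution, blocking and rinsing limit this, while reading in buffer removes bulk refractive differences. Residual fouling would have to favour the morning in all twelve men and mimic the expected size of the cortisol change, which is unlikely.

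The justified conclusion is that the sensor detects the normal morning-to-evening fall in salivary cortisol in these men, with morning values approximately fourfold higher. Two sampling times do not define the full rhythm, and absolute accuracy would require comparison with a reference assay, but the observed daily difference stands.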